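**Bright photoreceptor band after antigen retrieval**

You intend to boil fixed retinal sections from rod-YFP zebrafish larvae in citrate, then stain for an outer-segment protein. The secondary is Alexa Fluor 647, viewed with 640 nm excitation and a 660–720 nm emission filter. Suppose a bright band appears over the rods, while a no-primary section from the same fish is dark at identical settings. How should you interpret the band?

**What could mislead you?** A signal that follows transgene-expressing cells deserves a second look when the dye and the fluorescent protein share a channel. In fixed zebrafish retina, YFP and DsRed can stay fluorescent after citrate boiling that extinguishes GFP, and after lithium borohydride as well. A band seen with a 488 secondary in these fish could therefore consist wholly of YFP. This is not seen consistently across labs, so anyone wanting that channel should first examine unstained sections of their own line after identical processing.

**Does that apply to this band?** It does not. You are exciting at 640 nm and collecting far-red light, and YFP does not show up at those settings. Whether it survived the heat has no bearing on this image. The dark no-primary section, which carries the same reporter, also shows that tissue fluorescence and stray secondary do not explain the band.

**What should you do?** No additional bleaching or change of dye is needed. Subject to your usual checks of primary antibody specificity, read the band as staining of your target in rods.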